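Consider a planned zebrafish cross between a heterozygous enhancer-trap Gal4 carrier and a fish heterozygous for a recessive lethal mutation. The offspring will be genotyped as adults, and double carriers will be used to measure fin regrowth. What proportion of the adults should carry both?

Segregation produces four equally frequent classes. If three survive normally and double carriers have relative survival s, their adult share is s/(3+s). One quarter therefore assumes s = 1, yet an insertion chromosome can itself act as a mutant.

In Drosophila, the *sickie* insertion 109-30-Gal4 fails to complement lethal sick^NP0608, giving few or no double carriers. That briefly reported case cannot predict your fish.

Identify the trapped gene, see whether the mutation affects it, and genotype a small cross. Scale from the observed share if double carriers are healthy, and redesign if they are absent.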